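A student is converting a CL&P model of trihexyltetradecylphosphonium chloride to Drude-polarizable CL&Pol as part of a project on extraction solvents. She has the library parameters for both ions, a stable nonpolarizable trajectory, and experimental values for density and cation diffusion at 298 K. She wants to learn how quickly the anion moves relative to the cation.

The electrostatic potential outside an ion says little about the charges on atoms buried within it.

Question 1: When should this worry someone adding polarization?

Answer: It is a concern for tetracyanoborate, whose CHELPG charges can produce clustering and sluggish diffusion once Drudes are present. Poorly constrained interior charges are a plausible but unproven cause. That anion needs atomic dipole moment corrected Hirshfeld charges, with only cation–anion well depths scaled.

Question 2: Does the student's anion need the same treatment?

Answer: It does not. Chloride is a single atom, so nothing is buried and there is no charge to distribute. Either scheme assigns the isolated ion exactly −1. Nothing here calls for changing the library cation either.

Question 3: How should she proceed?

Answer: She should keep her charges, perform the standard CL&Pol conversion, and equilibrate thoroughly because the liquid is viscous. She can then obtain each diffusion coefficient from the long-time relation MSD = 6Dt, check density and cation diffusion against experiment, and report the anion-to-cation ratio.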